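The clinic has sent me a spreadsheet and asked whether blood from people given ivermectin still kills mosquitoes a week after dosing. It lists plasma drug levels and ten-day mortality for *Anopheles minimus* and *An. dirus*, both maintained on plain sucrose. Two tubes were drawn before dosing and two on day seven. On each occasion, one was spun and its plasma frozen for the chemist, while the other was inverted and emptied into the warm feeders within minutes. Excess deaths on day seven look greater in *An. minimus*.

Before accepting that difference, I need to be clear about what the insects drank. If the feeders had held plasma, part of this pattern could have come from the meal. Plasma makes a given ivermectin concentration more deadly to *An. minimus* and less deadly to *An. dirus* than whole blood does, and pre-dose controls would not expose it. In that case I would ask for feeds with red cells added back, checked against fresh blood in both species.

Here the feeding tube went in fresh and unseparated. Only the chemist's tube lost its cells, so the mortality already answers the clinic's question and no further feeds are needed.

I will compare day-seven with pre-dose mortality within each volunteer, separately for the two species, and give confidence intervals that respect the grouping by donor. I will also test whether the effect differs between species. If the greater killing of *An. minimus* holds up, I will report it as a real difference between these colonies in their response to the volunteers' blood.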